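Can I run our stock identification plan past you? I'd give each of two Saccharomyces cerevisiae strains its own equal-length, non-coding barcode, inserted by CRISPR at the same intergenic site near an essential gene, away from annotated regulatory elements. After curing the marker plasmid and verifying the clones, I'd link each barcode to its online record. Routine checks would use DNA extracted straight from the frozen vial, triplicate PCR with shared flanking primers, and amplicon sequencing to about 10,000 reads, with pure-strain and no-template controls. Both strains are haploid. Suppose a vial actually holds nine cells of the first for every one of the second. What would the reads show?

Let's start with what barcode counting was built for, which is pools of closely related microbes, yeast prominent among them. It relies on each cell contributing a similar number of templates, and on those templates amplifying equally. We can check both for this vial.

We have two haploid strains, each with one barcode at the same chromosomal site, so nine cells to one should mean nine templates to one. Sampling straight from the vial also removes any chance for one strain to outgrow the other. Yeast do have tough walls, and cells that have replicated their DNA carry two copies, so lysis or growth stage could tilt the ratio. How far? Even a twofold difference in DNA yield per cell would move our 90% only to about 82% or 95%. For two strains of one species, grown similarly and thoroughly lysed together, we would expect much less. Dead cells contribute DNA too, but that matters only if we want the proportion that will revive.

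Now we follow the templates into PCR. They share primer sites and length, leaving only the short internal sequence to cause bias. A strong hairpin or extreme GC content could do it, but ordinary barcodes should amplify almost equally. A small sample of a dense stock supplies far more genomes than we have reads, so there should be no template bottleneck. At 10,000 reads, counting noise is roughly 0.3 percentage points, and sequencing errors or index misassignment should be far below a 10% signal.

So we should see about 9,000 reads for the first barcode and 1,000 for the second, give or take a few percentage points of the total. Each pure control should give essentially its own barcode, and the no-template control essentially nothing. The plan would clearly identify the vial as a roughly 9:1 mixture.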